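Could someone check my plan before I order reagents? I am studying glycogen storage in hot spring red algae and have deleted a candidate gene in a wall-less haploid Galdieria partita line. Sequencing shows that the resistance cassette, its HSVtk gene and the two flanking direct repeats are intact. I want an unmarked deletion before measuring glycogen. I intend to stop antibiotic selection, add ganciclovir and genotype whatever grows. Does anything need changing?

**Best answer:** Your plan is sound, so order the ganciclovir.

With these algae it is worth checking which genus a protocol is meant for, because a drug that pairs well with HSVtk in one may do little in another. The known trouble is in *Cyanidiococcus*. There, cells expressing CAT–HSVtk keep multiplying in ganciclovir and can overwhelm the recombinants. Someone using that alga should choose 10 µg/mL 5-fluoro-2′-deoxyuridine, expecting most carriers to die within a week and marker-free cells to emerge at around three weeks.

You are working in *Galdieria partita*, where ganciclovir does its job. Keep your ordinary *Galdieria* dose and schedule.

Set up the deletion line and its parent with and without the drug, so you can see that the effect is specific to the cassette. When survivors grow, isolate clones and run one PCR across the locus and another inside the cassette. Check that antibiotic resistance has gone as well, since an occasional survivor may simply have a broken HSVtk gene. Clones that pass are ready for your glycogen measurements.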